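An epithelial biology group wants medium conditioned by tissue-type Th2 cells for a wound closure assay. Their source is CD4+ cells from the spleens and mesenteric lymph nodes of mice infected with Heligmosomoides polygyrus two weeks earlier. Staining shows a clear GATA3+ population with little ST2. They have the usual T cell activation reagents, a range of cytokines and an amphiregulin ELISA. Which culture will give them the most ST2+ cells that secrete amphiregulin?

The recipe follows from the history of the cells.

First, the GATA3+ population exists because infection has already primed it. Anti-CD3/CD28, IL-4 and anti-IFN-γ serve to make Th2 cells from naive ones, so their job is done.

Second, these cells came from lymphoid organs and still need a tissue signal. IL-33 provides it, while IL-2 supports growth. Together they turn roughly half of the Th2 cells ST2+, including cells that began negative, so there is no reason to select for ST2.

Third, renewed T cell receptor stimulation opposes this change, for unknown reasons. Standard polarization gives GATA3+ cells with almost no ST2 or amphiregulin. Even with IL-33 present, anti-CD3/CD28 lowers both the frequency and the number of ST2+ cells. It must therefore be left out, as must parasite antigen.

These points lead to four steps.

1. Suspend total CD4+ cells at 0.5 million/mL in RPMI 1640 with 10% FBS, 2 mM glutamine and 100 U/mL penicillin/streptomycin. Retain the normal arginine, about 1.1 mM, and avoid rapamycin and polyamine synthesis inhibitors.
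2. Dispense 1.2 mL per uncoated well of a 12-well plate, adding 100 U/mL human IL-2 and 25 ng/mL mouse IL-33 immediately.
3. For extra yield, add IL-25 and TSLP together at 25 ng/mL each, accepting a less characterized product. Neither helps singly.
4. After five days, count GATA3+ST2+FOXP3− cells and measure supernatant amphiregulin against IL-2-only and anti-CD3/CD28 controls.

The ELISA matters because cells kept in IL-2 alone can stain for amphiregulin after PMA/ionomycin while secreting essentially none in culture. In the wound assay, include cell-free medium with the same cytokines to account for carryover. This reasoning has support only in H. polygyrus infection, and the cultures remain mixed, so the medium will also contain products of other CD4+ cells.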